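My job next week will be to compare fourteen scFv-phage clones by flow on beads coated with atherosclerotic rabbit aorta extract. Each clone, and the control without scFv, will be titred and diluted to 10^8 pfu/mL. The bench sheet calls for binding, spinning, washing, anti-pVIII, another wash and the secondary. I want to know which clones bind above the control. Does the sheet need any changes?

Spinning before anti-pVIII causes trouble on these beads when titres vary and some approach 10^10 pfu/mL. Background then climbs in the richest wells and can imitate binding, which is why untitred supernatants get their antibody before any spin or wash.

All my wells, including the control, will hold 10^8 pfu/mL. At one shared, low titre, no clone can stand out merely by supplying more particles, and washing first is reasonable. I'll follow the sheet as written and compare each clone's geometric mean fluorescence with the matched control.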